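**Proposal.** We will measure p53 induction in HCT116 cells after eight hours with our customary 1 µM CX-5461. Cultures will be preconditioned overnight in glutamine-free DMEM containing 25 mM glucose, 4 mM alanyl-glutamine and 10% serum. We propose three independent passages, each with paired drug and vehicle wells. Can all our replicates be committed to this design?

**Review.** Putting every replicate at one inherited dose is risky if the culture conditions raise the threshold for responding, because repetition then only reproduces a misleading negative. The words "glutamine-free" caught my eye for that reason. In cells deprived of glutamine, 1 µM can leave both pre-rRNA and p53 unmoved, imitating a signalling block, whereas about 10 µM can shift both.

However, that requires an actual shortage. Your alanyl-glutamine is a standard stable supplement, which cells cleave to obtain glutamine. These cultures are therefore in complete medium, the condition for which the dose was chosen. Commit all three passages to 1 µM, compare each treated well with its paired vehicle, and treat the passage as the unit of replication.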